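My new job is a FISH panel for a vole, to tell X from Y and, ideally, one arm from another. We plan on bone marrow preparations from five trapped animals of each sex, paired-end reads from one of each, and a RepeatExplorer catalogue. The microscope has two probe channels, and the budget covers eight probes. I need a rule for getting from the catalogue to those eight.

What will the catalogue actually tell me? It is an inventory of each animal, whereas I need addresses. Two inventories can match while their contents are arranged quite differently, and they can differ for reasons unrelated to the compartment I care about.

So a male/female ratio near 1 won't rule a satellite out. It might sit at the tip of X and beside the centromere of Y, or have a Y block outweighed by autosomal copies. Nor will a spectacular ratio rule one in, because my single male could carry a few extra megabases on an autosome. I can only suspect these things in this vole, but trusting the ratio could cost me exactly the arm markers I want.

I'll set aside four places before calculating any ratios. Anything known from the sex chromosomes of other voles gets priority, and I'll make room for both very abundant tandem families and middling ones, around 0.1–0.25% of the genome. The other four can go to biased families (2 or above, absent from female reads, or under 0.75), largest first in each direction. I won't impose an abundance floor, since a scarce male-only family might mark Y alone. Then I'll map the panel in all ten voles, using a second marker in the other channel to orient the arms whenever a probe hits both X and Y.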